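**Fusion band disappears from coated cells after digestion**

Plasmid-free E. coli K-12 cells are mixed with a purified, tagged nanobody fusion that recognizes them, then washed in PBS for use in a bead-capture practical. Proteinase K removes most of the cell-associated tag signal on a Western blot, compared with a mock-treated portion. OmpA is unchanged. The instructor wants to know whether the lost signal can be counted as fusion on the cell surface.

**Interpretation:** Yes, it can. Band loss becomes misleading when cells manufacture a difficult fusion, accumulate some of it internally and develop a leaky envelope. Protease can then destroy about half of the internal material while largely sparing OmpA, and only loss beyond that of a soluble periplasmic protein counts as evidence of display.

Here the fusion was purified and added from outside. The cells make none of it, so they have neither export stress nor a stalled internal pool, and a protein of this size does not diffuse across the outer membrane. The usual reading applies.

**Action:** Load equal numbers of cells and keep the signals within the linear range of detection. Divide the treated tag signal by the mock signal to obtain the fraction remaining, F. Report 1 − F as the approximate accessible fraction, together with its variation across replicates. A residual band may be protease-resistant or shielded fusion, so its presence does not imply uptake.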